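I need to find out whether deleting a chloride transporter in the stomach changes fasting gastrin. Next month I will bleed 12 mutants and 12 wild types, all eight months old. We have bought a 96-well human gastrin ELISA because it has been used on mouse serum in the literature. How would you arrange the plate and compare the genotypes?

Before you bleed anything, arrange serum from four mice with established hypergastrinaemia, such as an acid-deficient line, and four matched normals. A human kit can miss their elevation despite its publication record, and would then give you a meaningless null. This warning rests on limited evidence, but those sera will test your kit directly.

Fast everyone equally, chill the blood at once, spin it cold and freeze spare aliquots at −80 °C. Working in duplicate, give 48 wells to study mice, 16 to standards and blanks, 16 to the control mice, and 16 to spikes and dilutions. Take a high serum down into the normal range to see whether twofold steps remain visible. Recovering a human spike does not show that the antibody sees mouse hormone.

Read the controls first, using exp(mean ln positive − mean ln normal) with a log-scale Welch interval. If they separate by about the expected factor, compare your genotypes likewise. Otherwise, send the unthawed aliquots for a radioimmunoassay validated in mice, however good the technical checks look.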